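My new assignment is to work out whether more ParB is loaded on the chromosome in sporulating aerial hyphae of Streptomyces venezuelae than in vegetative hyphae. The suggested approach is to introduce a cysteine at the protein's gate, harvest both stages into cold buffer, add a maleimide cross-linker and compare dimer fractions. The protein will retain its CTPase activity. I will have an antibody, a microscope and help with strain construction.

First I need evidence that this band has anything to do with loading. In chilled Bacillus subtilis it fails: normal ParB barely cross-links at the gate while plainly enriched at parS. Disabling hydrolysis would be a poor shortcut, since the Bacillus mutants give strong dimers even without strong parS sites. The behavior in other species isn't established, so I have to test mine.

Before the developmental series, I will cross-link my allele with and without the strong parS sites. I also need a separate strain with a C-terminal cysteine, modeled on Bacillus E279C. If that control fails, I will fix the chemistry before interpreting anything.

A clear dependence on parS would be only the first hurdle. The dimer must also track ChIP at both stages, so I will run ChIP-qPCR at parS, neighboring DNA and a far-off locus, and look at foci. Those give local enrichment, and comparing totals will require checking ChIP-seq peak widths.

If the control works and the two strains are both faint or about equally strong, I will drop the gel and answer with ChIP and imaging.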